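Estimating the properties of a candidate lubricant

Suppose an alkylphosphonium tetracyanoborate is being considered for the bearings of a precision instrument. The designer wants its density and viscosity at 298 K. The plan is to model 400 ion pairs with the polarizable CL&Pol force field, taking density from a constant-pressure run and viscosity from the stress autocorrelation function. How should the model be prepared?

The most consequential choice is the set of partial charges on the anion. The customary CHELPG electrostatic potential fit produces a liquid whose anions tend to cluster and whose ions diffuse several times too slowly. Such sluggish motion is an unsound basis for a viscosity prediction. The fault is easily overlooked, since the fixed-charge parent gives sensible trends at 400 K and the polarizable model still ranks ether cations ahead of alkyl ones.

Prepare the model in three steps.

1. Calculate atomic dipole moment corrected Hirshfeld (ADCH) charges for tetracyanoborate and assign them to the anion.
2. Apply the CL&Pol reduction of Lennard-Jones well depths, which prevents induction from being counted twice, between cations and anions.
3. Leave cation–cation and anion–anion well depths at full strength. Reducing these as well makes the ADCH liquid insufficiently dense and its diffusion roughly tenfold too rapid.

This combination reproduces experimental diffusion and, especially well, density. Equilibrate the lubricant with these settings, and collect the stress data for viscosity at the resulting volume.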